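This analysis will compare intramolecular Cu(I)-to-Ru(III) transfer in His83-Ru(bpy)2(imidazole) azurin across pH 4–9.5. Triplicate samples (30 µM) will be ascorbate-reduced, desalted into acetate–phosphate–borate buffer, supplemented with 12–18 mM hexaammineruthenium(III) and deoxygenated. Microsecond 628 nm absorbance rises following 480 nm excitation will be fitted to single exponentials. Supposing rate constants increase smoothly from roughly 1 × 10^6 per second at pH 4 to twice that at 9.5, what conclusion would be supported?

I first want to know whether the rise reports the intended step. Excited ruthenium is oxidised by hexaammineruthenium(III), and the resulting Ru(III) label oxidises Cu(I), restoring the 628 nm band. With 12–18 mM quencher, the excited state should disappear in tens of nanoseconds, well ahead of a rise lasting 0.5–1 microsecond. Transfer between proteins at 30 µM would be far slower, so the intramolecular assignment looks sound.

Could the quencher oxidise some copper before the flash? Its potential is roughly 0.25 V below azurin's, but its large excess could convert a minority of the protein. Those molecules cannot produce the Cu(I) oxidation signal, so I would lose amplitude without changing the first-order rate. Hexaammineruthenium is also less stable in alkali, but with fresh solutions I would expect little effect on the fitted constant.

Next I wonder how much a doubling says about mechanism. Azurin's copper potential falls by roughly 60 mV over this range, which increases the driving force if the label's potential holds steady. However, the driving force is already about 0.7 eV, close to a reorganisation energy of roughly 0.7–0.8 eV. Near that Marcus maximum, I estimate a gain of only around 10%. A doubling could instead involve a roughly 40% increase in electronic coupling, equivalent to shortening the tunnelling path by only about 0.6 Å, or changes in reorganisation energy and the label's protonation.

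I would conclude that intramolecular transfer remains fast from pH 4 to 9.5 and has a real but modest pH dependence, with no sign of a major structural switch or strong proton gating. The rates alone would not identify the cause of the doubling, and assigning it to driving force would be unjustified without both redox potentials across the series.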